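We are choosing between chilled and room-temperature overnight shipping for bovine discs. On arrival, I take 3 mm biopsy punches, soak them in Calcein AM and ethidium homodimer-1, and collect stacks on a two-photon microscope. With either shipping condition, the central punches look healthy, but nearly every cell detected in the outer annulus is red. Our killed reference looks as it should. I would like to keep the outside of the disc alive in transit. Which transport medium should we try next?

Stain punches from every region of a freshly dissected disc before changing your medium. Even in small punches, calcein can miss live outer annulus cells while ethidium labels dead ones, making healthy tissue read a few percent viable. Two-photon optics cannot recover absent dye, and a killed reference looks correct regardless.

Pretreat half the fresh punches with Collagenase P at 1 mg/mL for 1 hour at 37°C, then stain both halves. Expect digested outer annulus to approach 90%. Once every fresh region exceeds roughly 85%, repeat your shipping comparison with that preparation.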